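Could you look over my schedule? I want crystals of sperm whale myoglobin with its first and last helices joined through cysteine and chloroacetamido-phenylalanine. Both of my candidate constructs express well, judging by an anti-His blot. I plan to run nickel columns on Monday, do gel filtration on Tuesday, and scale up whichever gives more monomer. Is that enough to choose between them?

Reclone first, placing TAA before each tag. Nickel-purified, His-tagged myoglobin can oligomerize despite a well-placed staple, so Tuesday's traces could mislead you. Purify the untagged proteins by cation exchange at pH 6.0 with a salt gradient, keeping the full-length fractions. Concentrate them and allow a night at pH 8.5 for further stapling. Then compare monomer yields, confirm the 36 Da loss, and polish on Superdex 75 at pH 7.0 for crystallization. The tag effect is unexplained and only lightly documented, but your existing constructs make convenient controls.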